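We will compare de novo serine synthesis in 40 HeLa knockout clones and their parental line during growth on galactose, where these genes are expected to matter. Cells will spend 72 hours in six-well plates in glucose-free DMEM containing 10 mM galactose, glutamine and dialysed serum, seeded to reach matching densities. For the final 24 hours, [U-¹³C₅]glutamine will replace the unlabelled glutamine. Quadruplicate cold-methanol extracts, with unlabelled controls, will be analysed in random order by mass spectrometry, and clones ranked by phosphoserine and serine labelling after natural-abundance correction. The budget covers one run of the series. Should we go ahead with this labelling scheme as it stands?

The ranking is useful only if label in serine tracks the rate at which serine is made. Serine takes its carbon from 3-phosphoglycerate and its nitrogen from glutamate. Glutamine carbon can reach 3-phosphoglycerate only by passing through the TCA cycle to oxaloacetate, leaving through PEP carboxykinase and running up lower glycolysis.

That route can operate in glucose-starved cancer cells, and HeLa cells on galactose oxidise glutamine heavily, which makes the scheme look reasonable. However, oxidising glutamine does not require exporting its carbon to PEP. Galactose still enters upper glycolysis, and even a slow supply could provide most of the 3-phosphoglycerate. Cells could then make serine briskly from unlabelled carbon. Standard DMEM also contains 0.4 mM serine, which would dilute any labelled product despite the dialysed serum.

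Measuring phosphoserine avoids most of that dilution, but its carbon enrichment simply approaches that of its precursor. After 24 hours this small pool will have turned over many times, so its labelling would report the share of carbon coming from glutamine. A knockout that impaired galactose use could even rank higher while making less serine. Matched densities, quadruplicates, random order and natural-abundance correction improve precision without removing this ambiguity.

Nitrogen offers a more direct route. The alpha nitrogen of glutamine is retained in glutamate and transferred by PSAT1 to form phosphoserine, whichever source supplied the carbon. Label in serine, relative to glutamate enrichment, then estimates the newly synthesised share of the pool. This remains sensitive to serine uptake and exchange, but those affect either tracer. How much glutamine carbon would reach serine in these cells is uncertain, yet even a strong signal would confound synthesis with carbon source.

As it stands, the scheme carries a serious risk of spending the only run on a weak or misleading ranking. The series should use [α-¹⁵N]glutamine instead, with clones ranked by serine labelling normalised to glutamate, after a small parental-line time course to choose a labelling period that gives measurable signal before the plateau.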